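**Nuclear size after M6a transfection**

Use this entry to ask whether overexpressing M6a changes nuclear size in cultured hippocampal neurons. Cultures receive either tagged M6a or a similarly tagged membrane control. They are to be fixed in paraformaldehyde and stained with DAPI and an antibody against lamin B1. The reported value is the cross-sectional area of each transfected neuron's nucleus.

1. **Confirm the readout.** Measurements of M6a surface tubules need special care, because several stains miss parts of them and fixation can remove protrusions. Nuclear area includes no surface protrusions, so the routine protocol applies.

2. **Fix both groups together.** Use 4% paraformaldehyde for the same length of time, so that processing is comparable.

3. **Permeabilise, block and stain as usual.** Lamin B1 marks the nuclear boundary, and DAPI confirms that each outline encloses a single nucleus.

4. **Select neurons by the tag in the cell body.** This identifies transfected cells and lets you compare similar expression levels. There is no need to expose for thin tubules or to record them alive.

5. **Collect a short confocal stack.** Outline each nucleus at its widest plane, since an off-centre section understates its area. Hide the group names while outlining to avoid bias.

6. **Summarise by independent culture.** Neurons on one coverslip share their handling and are not independent replicates. Report the difference in nuclear area directly from these fixed, immunostained samples.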